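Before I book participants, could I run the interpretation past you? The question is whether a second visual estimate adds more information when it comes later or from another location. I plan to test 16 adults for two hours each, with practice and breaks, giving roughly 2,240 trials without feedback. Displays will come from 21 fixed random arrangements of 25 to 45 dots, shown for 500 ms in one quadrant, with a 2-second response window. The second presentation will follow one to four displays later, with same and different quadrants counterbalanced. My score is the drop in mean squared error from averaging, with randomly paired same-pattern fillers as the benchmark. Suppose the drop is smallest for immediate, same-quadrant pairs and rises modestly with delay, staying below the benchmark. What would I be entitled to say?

I'll start with what the score measures. Relative to the mean squared error of the two single estimates, averaging gains exactly a quarter of their mean squared difference. Any stable bias for a person or pattern therefore drops out, and a small gain means that the two answers were similar.

Could people recognise the 21 arrangements and repeat their answers? Each appears roughly a hundred times, but these are similar, briefly shown dot clouds with no feedback to attach a number to them. Familiarity would also affect the fillers, so it would not readily produce a gradient over one to four displays. Noticing an immediate repeat is more plausible, but that could happen with fresh patterns too. Like ordinary anchoring on the last response, it would be one reason why the second estimate adds less, so I see no need to replace the stimuli.

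What else differs from the benchmark? Randomly paired fillers will typically be tens of minutes apart, whereas test pairs are seconds apart. Without feedback, a person's scale can drift. Close pairs share that drift and distant pairs don't, so it doesn't cancel. As a rough illustration, drift with a standard deviation of two dots alongside trial noise of four would put close pairs 20% below the benchmark without any memory of the first display. That could explain the remaining gap, though hardly a rise over a few seconds. I would check by also pairing fillers within short blocks.

I think you could say that a second estimate is most redundant when made immediately in the same place, and that a short delay modestly increases the benefit of averaging. A location claim would rest on the quadrant contrast at matched lag. I would describe delay as including intervening displays, leave open whether the dependence is perceptual or in responding, and avoid treating the remaining benchmark gap as evidence of a lasting visual trace.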